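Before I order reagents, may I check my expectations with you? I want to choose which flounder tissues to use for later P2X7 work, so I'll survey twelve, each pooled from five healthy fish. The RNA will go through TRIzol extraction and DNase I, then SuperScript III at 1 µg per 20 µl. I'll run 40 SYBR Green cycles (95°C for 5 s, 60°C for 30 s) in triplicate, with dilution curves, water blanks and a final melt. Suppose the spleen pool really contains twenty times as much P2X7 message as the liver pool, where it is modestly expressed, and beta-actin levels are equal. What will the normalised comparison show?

The comparison rests on the difference in threshold cycle between tissues. At close to 100% efficiency, twenty times as much template crosses threshold about 4.3 cycles earlier. With equal beta-actin, normalisation leaves that difference unchanged. At 90% efficiency the gap would be about 4.7 cycles, which the dilution curves allow to be converted back to the same ratio.

The main possible distortion is genomic DNA. Water blanks cannot reveal it, and the melt would miss it if the genomic and cDNA products were identical. An equal background in both tissues would compress the ratio: contamination matching the true liver signal would turn 20:1 into 21:2, or about tenfold. Spleen, being rich in nuclei, could instead carry more DNA and slightly inflate the ratio.

The likely amounts are much smaller than that. As a rough estimate, a well receiving cDNA from 50 ng of RNA, with 1% DNA carryover after TRIzol, would contain 0.5 ng of DNA, or around a thousand copies of the compact flounder genome. If DNase removes 99%, about ten remain. A modestly expressed message would plausibly supply hundreds to thousands of copies, so the background would be a few percent at most. It could matter in a nearly negative tissue, but is unlikely to affect this pair. Primers spanning an exon junction and a no-reverse-transcriptase reaction for each pool would confirm this cheaply.

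The normalised comparison should show spleen at about twenty times liver, with P2X7 crossing threshold roughly 4.3 cycles earlier, similar beta-actin values and a single melt peak for each product. Ordinary measurement scatter might give roughly fifteen to twenty-five-fold. Spleen would be correctly identified as the richer source of P2X7 message for the later work.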